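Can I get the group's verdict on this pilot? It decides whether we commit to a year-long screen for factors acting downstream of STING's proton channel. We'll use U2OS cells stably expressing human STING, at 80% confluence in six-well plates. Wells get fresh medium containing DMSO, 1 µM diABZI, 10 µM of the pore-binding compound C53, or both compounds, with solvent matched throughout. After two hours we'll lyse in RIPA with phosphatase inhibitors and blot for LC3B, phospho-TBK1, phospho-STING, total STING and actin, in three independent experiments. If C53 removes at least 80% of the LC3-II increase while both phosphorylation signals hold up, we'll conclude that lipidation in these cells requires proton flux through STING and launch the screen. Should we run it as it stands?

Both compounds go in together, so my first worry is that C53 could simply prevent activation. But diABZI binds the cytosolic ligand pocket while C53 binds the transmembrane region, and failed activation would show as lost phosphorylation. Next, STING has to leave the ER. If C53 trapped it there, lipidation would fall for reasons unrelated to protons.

Does anything on my blot locate STING? Phosphorylation ordinarily follows arrival at the Golgi, so it looks reassuring, but using it that way assumes the link survives a drug bound within STING's membrane region. A whole cell lysate cannot test that assumption.

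I could not work out from the design whether it fails. The answer comes from limited experimental evidence on C53, which, when added with the agonist, can strand STING in puncta before the Golgi while TBK1 and STING still become phosphorylated. Our success criteria could thus be met without testing proton flux at all. Laboratories disagree about this effect, so it needs checking in our cells.

I would not run the pilot as it stands. I would first stain STING and GM130 at 0, 30, 60, 90 and 120 minutes after 1 µM diABZI. Then I would add 10 µM C53 at the Golgi peak, probably near 60 minutes and before lipidation develops, and lyse at two hours alongside the original four conditions. Parallel coverslips must show that STING reaches and leaves the Golgi with delayed C53. If lipidation still falls by 80% with phosphorylation intact, I would launch the screen, recognizing that the evidence rests on one drug.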